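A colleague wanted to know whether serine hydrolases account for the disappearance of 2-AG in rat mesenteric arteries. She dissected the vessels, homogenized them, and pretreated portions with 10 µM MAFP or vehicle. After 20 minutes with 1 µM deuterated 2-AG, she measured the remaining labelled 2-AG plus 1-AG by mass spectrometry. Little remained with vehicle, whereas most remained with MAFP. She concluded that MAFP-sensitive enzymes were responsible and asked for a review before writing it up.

This much MAFP would be a concern in an intact, contracted artery, where concentrations above roughly 30 nM may reduce tone and imitate an enhanced response to 2-AG. Her tissue was homogenized, however, and she measured remaining substrate. There was no tone to lose, so direct relaxation cannot have affected the result.

Using 10 µM is ordinary practice for broad hydrolase inhibition in a homogenate, and counting 1-AG properly allows for isomerization. She should keep the concentration and write up her conclusion that the loss is MAFP-sensitive.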